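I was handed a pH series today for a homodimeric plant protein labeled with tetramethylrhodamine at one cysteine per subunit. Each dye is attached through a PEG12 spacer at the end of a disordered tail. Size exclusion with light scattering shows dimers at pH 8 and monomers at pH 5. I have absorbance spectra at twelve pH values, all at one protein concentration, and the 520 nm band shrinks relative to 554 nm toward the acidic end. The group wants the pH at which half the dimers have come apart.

I should read the loss of the 520 nm band as dissociation and fit the spectra I already have. That band can mislead when rhodamines sit on very short tethers in a rigid bundle, where they are close but cannot lie face to face until the structure loosens. These dyes have long spacers on disordered tails, so they can orient freely throughout. What changes is whether a partner is within reach. The light scattering also fixes the direction, since the known dimer has the stronger band.

1. I will subtract the buffer blank from each spectrum and check that the baseline is flat around 650–700 nm.

2. I will correct for any dilution and plot A520/A554 against pH to confirm that both ends reach plateaus.

3. For the fit I will use D = A520 − A554. At a fixed dye concentration this difference is linear in the populations, whereas a ratio is only approximately so.

4. I will fit D = Dmono + (Ddimer − Dmono)/(1 + 10^(h(pH50 − pH))), letting both plateaus, the slope h and the midpoint pH50 vary. I will treat h as a description of steepness only.

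5. I will calculate the fraction of subunits in dimers as (D − Dmono)/(Ddimer − Dmono). Incomplete labeling reduces the amplitude, but should leave this fraction alone provided that labeled and unlabeled subunits associate alike.

6. I will inspect the residuals and report pH50 with its confidence interval. I will state the temperature, buffer and protein concentration, because a dissociation midpoint depends on them. I will also say that it describes the labeled protein, since dye stacking can add some stability.

Nothing here calls for new labeling ratios or polarization measurements. The ordinary reading answers the group's question, and I can start the fit now.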